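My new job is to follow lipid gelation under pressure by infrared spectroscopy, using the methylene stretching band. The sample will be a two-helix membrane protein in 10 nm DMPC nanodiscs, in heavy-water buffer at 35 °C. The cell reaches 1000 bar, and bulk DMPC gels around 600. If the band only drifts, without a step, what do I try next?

Before changing the optics, I should ask where my expected number came from. It describes a population that differs from mine, and numbers carried across like that conceal the difference. Worm biologists get caught when they apply an average speed for gonad nuclei to a late region where nuclei move more slowly. They look at the appointed hour, and the nuclei haven't arrived.

My lipids may not have arrived either. The 600 bar figure describes bulk lipid, whereas many of mine will lie beside a protein. If that delays ordering, I might discard a perfectly good infrared method as insensitive.

One small β-barrel in discs this size pushes gelation up by 600–650 bar, the equivalent of about 10 °C, and simulations indicate two persistently disordered shells around it. For my helices this is only a suspicion, since the shift could differ or even reverse. I'll run empty and loaded discs in 100 bar steps, with 15 minutes to settle. If the loaded ones look fluid throughout, I'll cool to 25 °C, which should bring a barrel-like midpoint to about 600 bar. Any step should move to higher pressure on warming, and I'll assign phases from the loaded curve.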